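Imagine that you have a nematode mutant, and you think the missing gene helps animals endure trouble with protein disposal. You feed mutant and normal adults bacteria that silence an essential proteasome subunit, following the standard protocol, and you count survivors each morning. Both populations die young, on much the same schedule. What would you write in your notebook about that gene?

I hope you would write, "Undecided." A defense that handles moderate damage can be overwhelmed by severe damage, and then having it makes no visible difference. Standard protocols aim for maximum silencing, so turn the silencing down. Try 0.1 and 0.25 millimolar IPTG beside the usual 1 millimolar. Those are only starting guesses, so let your normal worms decide: you want them to lose about fifteen to twenty percent of their lifespan relative to empty vector. Now repeat the comparison at that dose, where a missing defense has a chance to show.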